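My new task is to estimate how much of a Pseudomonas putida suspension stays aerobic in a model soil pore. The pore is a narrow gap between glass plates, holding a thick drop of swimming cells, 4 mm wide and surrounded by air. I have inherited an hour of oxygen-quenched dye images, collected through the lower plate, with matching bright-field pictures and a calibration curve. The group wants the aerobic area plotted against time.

A dark pixel can mean either more oxygen or an obstructed view. If these bacteria stall and sink without oxygen, their deposit could make me score the most starved region as aerobic. Calibrating against stirred suspensions would not reliably fix that.

I will therefore let bright-field define any dense core, picture by picture, and classify it as presumed anoxic. I will convert intensities only where cells still swim. For this species, I need to verify up close that core cells are motionless, and check that oxygen nears zero beside them.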